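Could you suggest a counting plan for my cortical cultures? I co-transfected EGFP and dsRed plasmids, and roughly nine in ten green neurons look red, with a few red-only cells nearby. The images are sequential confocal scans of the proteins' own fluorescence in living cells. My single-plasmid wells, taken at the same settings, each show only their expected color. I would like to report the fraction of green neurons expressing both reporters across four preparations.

You can count these directly. High overlap can mislead in immunostained samples, where some rabbit anti-RFP antibodies also label EGFP. Your images record native fluorescence, so no antibody is involved, and your single-plasmid wells already address bleed-through.

Outline cell bodies in the green channel, subtract local background, and set the red threshold from your EGFP-only wells. Divide double-positive neurons by all green neurons in each preparation, then report the mean and spread across the four. Describe the result as detectable co-expression, since very faint dsRed may fall below threshold.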